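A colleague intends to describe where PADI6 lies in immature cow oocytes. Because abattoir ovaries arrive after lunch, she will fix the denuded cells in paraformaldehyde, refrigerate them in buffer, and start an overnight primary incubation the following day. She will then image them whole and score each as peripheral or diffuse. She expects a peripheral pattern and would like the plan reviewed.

The schedule needs revising, because it could produce the pattern she expects. In paraformaldehyde-fixed mouse oocytes, a night in primary antibody gives PADI6 an artificial cortical ring, and a night in buffer beforehand can too. Her plan includes both. The effect is known in mice, and findings vary among laboratories, so for cattle it is a reason to check.

She should divide her first fixed batch into three dishes. One goes straight through permeabilization and washing into primary for an hour at room temperature. Another receives that same stain after a night in buffer. The last stays in primary overnight. All three need the same laser power and gain.

Rings restricted to the overnight dishes would commit her to prompt staining, whereas no rings anywhere would allow either schedule. Any peripheral enrichment she hopes to report should also appear in paraffin sections or cryosections, which open the interior to antibody.

I recommend approving the work with same-day staining as its default and this comparison on the first delivery.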